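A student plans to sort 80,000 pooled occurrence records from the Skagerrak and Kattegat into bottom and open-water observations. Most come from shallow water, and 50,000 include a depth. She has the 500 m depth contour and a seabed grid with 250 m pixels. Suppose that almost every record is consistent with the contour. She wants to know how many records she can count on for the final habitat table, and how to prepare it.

**1. How many should she plan on?**

She should plan on roughly 25,000. In pooled northern European data, about half of the records with a depth fall below their pixel's seafloor. Agreement with the contour says little, since only records reported deeper than 500 m can fail that test.

**2. How can she tell whether that estimate fits her download?**

Results differ between labs, so she should sample records with a depth at random. She counts those from known bottom-dwelling taxa and those from other taxa, applies the pixel filter, and counts again. If either count drops sharply, the filter substantially changes her data.

**3. How should she build the table?**

First she excludes records deeper than 500 m that plot on the shallow side of the contour. Next she tests the rest against their pixels, allowing for stated depth accuracy, and classes them as planktonic, benthic or below the seafloor. Valid samples can fail, because one pixel value covers varying depths. She therefore leaves below-seafloor records out of the table, retains them with a flag, and gives a separate loss for each check.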